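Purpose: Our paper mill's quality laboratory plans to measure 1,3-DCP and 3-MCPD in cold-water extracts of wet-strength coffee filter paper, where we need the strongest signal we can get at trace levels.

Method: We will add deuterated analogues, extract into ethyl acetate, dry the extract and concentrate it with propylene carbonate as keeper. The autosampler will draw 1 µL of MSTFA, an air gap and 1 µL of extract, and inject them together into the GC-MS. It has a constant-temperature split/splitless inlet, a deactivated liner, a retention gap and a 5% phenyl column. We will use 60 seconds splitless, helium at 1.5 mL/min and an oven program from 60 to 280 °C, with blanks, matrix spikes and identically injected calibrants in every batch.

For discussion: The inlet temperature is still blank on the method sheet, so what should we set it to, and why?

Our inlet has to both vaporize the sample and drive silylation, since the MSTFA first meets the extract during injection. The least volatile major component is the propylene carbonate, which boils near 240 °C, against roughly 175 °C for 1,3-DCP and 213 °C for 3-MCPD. Those figures would favor a hot inlet if we only had to evaporate the extract, but will the reagent stay long enough to react? MSTFA boils at only about 130 °C. At the usual 250 °C, it should flash into the helium and start leaving at once, which risks poor conversion, especially for 3-MCPD with its two hydroxyls. Below its boiling point, it should remain longer in the liquid with the analytes. Trace amounts of the volatile silyl ethers can then be carried off during the splitless minute without the keeper having to boil.

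We should therefore write 100 °C on the sheet, as a compromise between retaining reagent and transferring product. This is not settled, as findings differ among laboratories, so we should confirm it with about four injections each at 70, 100, 130, 180 and 250 °C. Absolute peak areas must decide, because the deuterated analogues share the losses and would make every setting look acceptable. Since a cool liner may retain keeper and residues, we should also follow our strongest calibrant with a blank.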